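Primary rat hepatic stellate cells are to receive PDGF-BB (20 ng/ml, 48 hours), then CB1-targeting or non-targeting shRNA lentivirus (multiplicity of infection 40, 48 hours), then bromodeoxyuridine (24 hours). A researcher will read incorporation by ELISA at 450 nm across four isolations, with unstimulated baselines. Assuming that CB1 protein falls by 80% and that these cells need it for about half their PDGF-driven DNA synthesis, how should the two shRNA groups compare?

Lentivirus at a multiplicity of 40 could stress primary stellate cells and alter their proliferation. However, the non-targeting group receives the same viral dose on the same schedule, so general transduction effects are shared and cannot readily mimic CB1 silencing. To mask it, the virus would have to nearly abolish the PDGF response in both groups. Nothing here suggests that, and comparison with the unstimulated baselines would reveal it.

The size of the difference then follows from the assumptions. CB1 supports about half of the PDGF-driven DNA synthesis, and 80% of the protein is lost. If its contribution scales roughly with abundance, about 40% of that synthesis disappears, with 50% as the ceiling. Bromodeoxyuridine is added after the knockdown period, so it reports on the silenced cells. The groups are best compared within each isolation, after subtracting baseline.

The CB1 shRNA group should therefore give a lower absorbance at 450 nm, retaining roughly 50 to 60% of the non-targeting group's PDGF-driven incorporation while remaining above the unstimulated baseline.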